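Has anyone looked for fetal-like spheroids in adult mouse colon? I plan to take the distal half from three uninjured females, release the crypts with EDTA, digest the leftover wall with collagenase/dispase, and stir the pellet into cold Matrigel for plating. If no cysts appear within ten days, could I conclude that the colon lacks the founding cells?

Best answer: Your test counts only cells that can start growing while surrounded by matrix from the outset. Where founders benefit from first gripping a surface, possibly because spreading wakes them, an empty well can't distinguish absent cells from idle ones.

Adult small intestinal digests plated your way fail for about two mice in three, so three blanks would be unsurprising even there. Nobody should assume that colon is the same, but you risk declaring a population missing when it is present.

Small intestinal cells grow far more dependably when they attach first, so try that on half of each colon digest. Pipette the cells in liquid medium onto set Matrigel, allow an hour at 37°C, draw off the medium and overlay with gel. Seed small intestine this way as a positive control. If it grows and both colon formats stay empty, report that colon gave no spheroids under these conditions.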